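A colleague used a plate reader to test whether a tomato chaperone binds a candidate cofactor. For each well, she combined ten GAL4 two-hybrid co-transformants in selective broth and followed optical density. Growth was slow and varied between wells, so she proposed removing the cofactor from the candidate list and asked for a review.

Keep the candidate for now. Real binding can activate reporters in merely 5–20% of colonies, and at the low end, over half of ten-colony mixtures contain no responder. Uneven wells could follow. Those rates rest on limited evidence, so check directly by testing 50–100 colonies separately, one per patch, with matching numbers for both empty-vector controls. Count responders over viable colonies and compare with background by Fisher's exact test. Accept a surplus that holds in a second transformation, without insisting that every colony grow.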